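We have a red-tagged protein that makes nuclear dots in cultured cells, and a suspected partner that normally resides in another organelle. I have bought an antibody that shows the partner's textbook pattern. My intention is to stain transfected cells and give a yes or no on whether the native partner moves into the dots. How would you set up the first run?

Include cells expressing a GFP-tagged partner, alone and with your red protein. Preserve its epitopes, but remove any mitochondrial or other signal diverting it from the nucleus. Stain everything with your partner antibody in far-red. At green dots carrying your marker, compare both channels' dot-to-nucleoplasm ratios after background subtraction.

Trust a "no", meaning no detectable enrichment, only if the antibody reveals those dots. Antibodies can work everywhere else yet fail there, and staining the red tag checks only access. Nobody knows how common this is, so check yours from the start.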